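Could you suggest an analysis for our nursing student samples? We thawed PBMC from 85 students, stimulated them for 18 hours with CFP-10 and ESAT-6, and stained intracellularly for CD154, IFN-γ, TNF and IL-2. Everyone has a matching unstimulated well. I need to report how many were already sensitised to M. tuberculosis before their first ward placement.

Most people would subtract background and count everyone with CD154 left over. That can greatly overcount sensitisation, because noise and non-specific activation survive subtraction.

Instead, gate CD4 cells making any of your three cytokines. Compare each student's wells with MIMOSA, a Bayesian mixture model, using positive and total counts. Count a student only if the false discovery rate is 0.01 or less and stimulation at least triples the frequency.

Experience with CD154 varies between labs, so test both readouts on local donors with positive and negative interferon-gamma release assays.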